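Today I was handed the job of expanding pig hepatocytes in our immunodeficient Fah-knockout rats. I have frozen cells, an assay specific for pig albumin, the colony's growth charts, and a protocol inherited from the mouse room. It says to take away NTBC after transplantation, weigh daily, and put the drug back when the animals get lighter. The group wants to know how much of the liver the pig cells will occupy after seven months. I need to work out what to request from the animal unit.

Whatever cells I put in, the host has to survive months of repeated injury. That makes the inherited rescue rule my main problem. In rats, weight is an unreliable readout of liver damage, and full withdrawal kills in roughly ten days. I could still be waiting for a drop when it is already too late. Leaving a little drug in the water only stretches survival to around three weeks, so each injury period needs an end date chosen beforehand.

I will start with small untransplanted groups. First I need a concentration that injures substantially but extends survival, probably 0.2 mg/L, since 0.05 is about as lethal as none and 0.5 does little damage. Next I need the longest exposure they tolerate repeatedly, judged on survival, ALT, AST and fibrosis. I will try five and seven days, because nine could kill around half. Ki67 should show a few percent of host hepatocytes proliferating with cycling, and retrorsine should suppress that.

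If the usual settings hold, I will request the following:

1. The rats stay on 5 mg/L NTBC until cycling begins.
2. Fourteen days ahead of transplantation, they get 30 mg/kg retrorsine intraperitoneally to hold back their own hepatocytes.
3. Seven days ahead, they begin **seven days on 0.2 mg/L, then four on 5 mg/L**.
4. Each receives 2.5 million cells by the portal vein.
5. Staff repeat the cycle from my printed calendar until necropsy.

I will keep daily weights and clinical checks for early rescue and humane endpoints. Nobody may delay a bottle change because an animal seems fine.

I will follow pig albumin, then measure the pig-marker-positive fraction in whole sections from three lobes. The regimen has only slender support, from human grafts, and I cannot say how much of its benefit comes from timing alone. I will promise no yield until I have seen our own sections.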